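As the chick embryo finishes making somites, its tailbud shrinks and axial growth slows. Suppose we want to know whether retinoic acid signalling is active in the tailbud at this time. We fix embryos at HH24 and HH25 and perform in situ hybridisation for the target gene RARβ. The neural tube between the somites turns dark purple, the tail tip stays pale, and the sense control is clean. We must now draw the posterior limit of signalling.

Draw that limit from Crabp2 staining. RARβ stains the late tailbud weakly despite active signalling, and a dark neural tube shows only that the probe works. Crabp2, whose response elements are DR1/DR2 rather than DR5, reveals the missing activity.

Validate the readout in the tailbud itself. Culture matched HH19-22 tailbuds for 24 hours with retinoid receptor (RAR and RXR) antagonists at 5 µM or with vehicle, then develop the stains together. Crabp2 should fade in most treated explants. This local dependence on signalling justifies using it as a qualitative map.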